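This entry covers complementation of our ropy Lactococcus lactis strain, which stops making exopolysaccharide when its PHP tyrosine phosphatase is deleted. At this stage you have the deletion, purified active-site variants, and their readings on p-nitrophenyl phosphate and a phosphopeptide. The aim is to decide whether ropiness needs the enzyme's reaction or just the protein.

Blank readings arise when a variant cannot process small substrates, although a metal-binding histidine mutant may still dephosphorylate its kinase to the wild-type endpoint.

1. Include a motif III catalytic arginine-to-alanine variant, because it is likelier to be inactive.
2. Incubate every variant with phosphorylated partner kinase for two hours, because evidence for choosing residues is sparse.
3. Immunoblot, and keep variants whose phosphotyrosine-to-kinase ratio matches the no-enzyme control while wild type lowers it.
4. Complement with these, checking folding and abundance. Failure suggests catalysis is needed, whereas rescue with hyperphosphorylated kinase supports a noncatalytic role.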